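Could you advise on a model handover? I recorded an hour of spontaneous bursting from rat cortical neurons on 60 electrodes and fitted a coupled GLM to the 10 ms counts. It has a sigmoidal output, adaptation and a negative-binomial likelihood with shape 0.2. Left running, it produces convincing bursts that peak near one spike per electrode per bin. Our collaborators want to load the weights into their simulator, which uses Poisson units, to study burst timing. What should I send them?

Send the count distribution along with the parameters. With your weights and plain Poisson units, expect bursts that stay frequent but last too long.

Strong excitation and a saturating output can hold the network in a high state. An unusually large count adds little drive there, whereas a run of empty bins can collapse it. At your peak rate, about 70% of bins are empty under your distribution, against 37% under Poisson. The extra noise therefore seems mainly to end bursts, even with adaptation present. Between bursts, the two distributions barely differ, so ignition should change little.

1. Export the biases, filters, nonlinearity, adaptation parameters, bin width and r = 0.2.
2. Have them draw g from Gamma(shape 0.2, scale 5), independently for every electrode and bin, then sample Poisson(gλ), where λ is the predicted mean. This reproduces your distribution exactly.
3. Compare freely generated burst durations, sizes, intervals and electrode activation order with your recording.

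Refitting under Poisson is a poor substitute, because it will probably make bursts very sparse. The evidence for both effects is qualitative and narrow, so if they cannot add the gamma draw, run both samplers and report the differences.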